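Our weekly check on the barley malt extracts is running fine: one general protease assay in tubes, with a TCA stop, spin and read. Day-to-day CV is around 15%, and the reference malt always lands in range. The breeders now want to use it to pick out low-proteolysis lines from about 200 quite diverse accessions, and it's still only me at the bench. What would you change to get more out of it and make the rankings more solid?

I'd move to deep-well plates with a multichannel and plate centrifuge, keeping your chemistry, and spend the time saved on replication. A 15% CV will blur close rankings, but three independent extracts on different days should bring the error of the mean to about 9%.

Randomise accessions, put your reference and a low and high malt on every plate, and correct for plate and day. Give each extract a blank with TCA added first, and recheck linearity at both extremes.

Micromalt consistently and record germination, because dormant or dead grain will masquerade as low proteolysis. Then retest the lowest 20 to 30 from fresh maltings, confirming with Kolbach index or free amino nitrogen. Include a dozen diverse, normal-scoring lines, since one general substrate might miss low lines even when your reference passes. If any prove low, try a second substrate before discarding the rest. Without a plate centrifuge, screen once in tubes and replicate the lowest third.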